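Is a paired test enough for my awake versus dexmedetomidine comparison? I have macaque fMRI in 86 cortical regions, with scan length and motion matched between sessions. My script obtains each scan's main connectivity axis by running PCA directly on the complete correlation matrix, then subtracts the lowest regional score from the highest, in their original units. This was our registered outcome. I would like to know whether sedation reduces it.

The first thing most people would try is a paired comparison of those ranges, and here that is right.

Extra care is needed when ranges from a coarse atlas come from diffusion embedding with its usual preparation, which keeps 10% of each row and applies normalized angle similarity. That combination can hide a state difference, possibly by dropping weak connections and flattening similarities. In that case you would plan additional runs with a cosine kernel and with 50% and 90% density.

You apply PCA directly to the complete matrix. No connections have been discarded and no kernel has compressed anything, so you have neither setting to vary.

Go ahead as registered. Average repeated runs within each animal and state, then subtract the awake range from the sedated range. Plot those differences and, if they look reasonably normal, use a paired t-test: t = mean difference/(SD of differences/√n), where n counts animals. Give the confidence interval and standardized effect too. Sign flips in PCA leave the range unchanged. If the result is nonsignificant, the interval shows how much reduction remains plausible.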